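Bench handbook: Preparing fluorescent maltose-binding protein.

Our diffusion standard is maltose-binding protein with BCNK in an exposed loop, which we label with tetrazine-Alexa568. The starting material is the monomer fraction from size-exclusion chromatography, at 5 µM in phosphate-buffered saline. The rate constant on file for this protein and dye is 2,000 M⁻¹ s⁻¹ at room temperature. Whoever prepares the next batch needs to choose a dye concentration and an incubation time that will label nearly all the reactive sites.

Calculate the incubation from ordinary solution kinetics. Such calculations can greatly overestimate labeling on living cell surfaces, where a brief burst is followed by a slow rise and most sites stay unlabeled. Reports of that behavior vary between labs, so anyone staining cells should check their own yield. This protein comes off a column into buffer, however, and its rate constant describes those conditions. No cell-derived correction applies.

1. Use 50 µM dye with the 5 µM protein. A tenfold excess keeps the dye concentration nearly constant, so the reacted fraction is f = 1 − exp(−k[dye]t).
2. Work out the time required. Here k[dye] is 0.1 s⁻¹, and 99% conversion takes 4.6 / 0.1, or about 46 seconds.
3. Mix gently and incubate for 10 minutes at room temperature in the dark. This leaves a generous margin for pipetting error and protects the fluorophore. Keep the solvent from the dye stock to a few percent or less so that the protein stays folded.
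4. Pass the mixture through a desalting column, and repeat if free dye remains. Leftover dye would inflate the apparent labeling and add a fast component to diffusion measurements.
5. Record the usual absorbance spectrum. Dye concentration is its peak absorbance divided by its extinction coefficient and the path length. Calculate protein concentration in the same way at 280 nm, after subtracting the dye's contribution with the supplier's correction factor.
6. Divide dye concentration by protein concentration and write the ratio on the tube. Expect a value near one, because each molecule has one site. If it is much lower, check the age of the dye and the integrity of the BCNK.
7. Freeze small aliquots away from light, so that each user has material that has been thawed only once.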